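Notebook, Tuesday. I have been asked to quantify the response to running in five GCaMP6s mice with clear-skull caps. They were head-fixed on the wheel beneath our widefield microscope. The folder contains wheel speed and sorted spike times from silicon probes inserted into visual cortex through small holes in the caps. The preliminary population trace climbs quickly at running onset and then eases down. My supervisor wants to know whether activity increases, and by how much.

That shape would worry me in a fluorescence trace. Through cleared skull, changes in light absorption by blood can produce a quick climb and slow fall even with plain GFP, and 405 nm correction may not remove them. Camera data would need matched GFP mice before I could interpret the climb.

These measurements, however, are spike times from electrodes. No light enters into the measurement, so optical absorption cannot have produced the trace. The indicator and caps are incidental, and I have no need for a GFP cohort or glass windows.

I will do the usual analysis. After routine checks of unit isolation and stability during movement, I will select running onsets preceded by quiet rest and count spikes in 50 ms bins. Dividing by bin width and number of onsets gives each unit's firing rate. I will subtract its resting rate, average within each mouse, and report the mean change with an interval that reflects variation between animals. If the increase holds, I will describe it as increased neuronal firing.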